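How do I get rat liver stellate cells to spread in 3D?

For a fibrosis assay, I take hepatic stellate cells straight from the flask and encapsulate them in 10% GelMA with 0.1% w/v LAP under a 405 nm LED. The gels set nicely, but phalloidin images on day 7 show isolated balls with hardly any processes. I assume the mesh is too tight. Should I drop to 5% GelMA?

Stain a gel for live and dead cells, and try pretreating your next batch with N-acetylcysteine (NAC) before you change the polymer. Pancreatic stellate cells can die from supposedly mild LAP photocuring, most likely because of radicals, and yours may be similarly sensitive. Phalloidin will not tell you whether a round cell was viable, and a looser gel still exposes cells to the same chemistry.

The second and third steps below matter most.

1. Dissolve NAC at 163 mg/mL in water for a 1 M stock, adjusting to pH 7 with NaOH.
2. Give the flask 5 mM NAC in medium for the last two hours before harvest, at 37 °C. Resist increasing it, as more can work less well.
3. Rinse three times with PBS, then detach and spin down. NAC supports the cells' own glutathione supply, but any carried into the precursor could interfere with gelation.
4. Suspend one million cells per mL in 10% GelMA and 0.1 mg/mL LAP made up in complete medium. Your present 0.1% w/v is 1 mg/mL, which is ten times as much.
5. Expose without delay. Dose is irradiance multiplied by time, so 5.5 mW/cm² for 120 seconds gives a starting dose of 660 mJ/cm². Settle on the least LAP and light that deliver your required stiffness, and feed with normal medium.

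This approach comes from pancreatic cells kept for a week in gels of roughly 10–20 kPa, so include gels without pretreatment to see whether it transfers to liver. Success would mean branching networks by day 7, with some cells still lost. For numbers, release the cells with 3 mg/mL collagenase for 30 minutes and use annexin V/propidium iodide cytometry.

If death persists, test LAP, light, both and neither on cells without gel. Since you are studying fibrosis, also compare Acta2, Ctgf, Il6 and Lif with monolayers to check whether the procedure shifts activation.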